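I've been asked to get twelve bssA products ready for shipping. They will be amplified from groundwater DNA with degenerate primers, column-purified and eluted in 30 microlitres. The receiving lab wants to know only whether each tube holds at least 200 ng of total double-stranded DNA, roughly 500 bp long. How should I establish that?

I could use a gel and a fluorescent dye, but neither distinguishes different molecules of equal length. That causes trouble whenever the total is credited to a single component. Broad primers can amplify unrelated genes from groundwater, so a SYBR count of bssA may be inflated despite a tidy band and a matching Sanger read.

My tubes may well contain such a mixture. However, the quantity requested is total DNA, and an unrelated 500 bp product counts towards it just as legitimately as bssA does. Knowing the sequences couldn't change my answer.

I'll check length against a ladder, measure concentration with a double-stranded DNA dye and multiply by the remaining volume. Tubes of the right size with at least 200 ng can go.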